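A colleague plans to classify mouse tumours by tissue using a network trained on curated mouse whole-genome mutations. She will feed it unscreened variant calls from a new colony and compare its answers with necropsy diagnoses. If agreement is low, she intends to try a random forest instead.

Random forests also degrade on unfiltered calls, so she should predict from fully filtered ones. One artefact can cause about four-fifths of the loss, although that is established for one attention network and whole-genome pipeline, and her mice need their own check.

If agreement collapses, she should hold the model fixed and compare raw calls, filtered calls, and raw calls without the failed calls of the substitution and context most inflated over training. If that removal recovers most of the loss, she should always exclude them. Otherwise she should try other classes, then rely on broad filtering.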